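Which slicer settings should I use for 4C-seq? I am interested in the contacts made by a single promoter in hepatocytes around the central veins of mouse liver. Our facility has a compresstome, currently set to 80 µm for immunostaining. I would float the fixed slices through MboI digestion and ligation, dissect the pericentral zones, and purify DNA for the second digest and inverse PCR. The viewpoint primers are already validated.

The usual choice is a thick slice that survives transfers, but MboI digests fixed liver poorly above about 10 µm. Your 4C depends on that first digest just as Hi-C does, whichever slicer you use.

Aim for 8–10 µm, borrowing a vibratome if necessary. Fixation in 1% paraformaldehyde for 4 h at 17°C lets such sections withstand the hour in 1.2% SDS at 65°C that aids digestion. Evidence for the exact cutoff is narrow, so compare several thicknesses on a gel, looking for a downward shift after MboI. Micrococcal nuclease would misleadingly pass thicker slices.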